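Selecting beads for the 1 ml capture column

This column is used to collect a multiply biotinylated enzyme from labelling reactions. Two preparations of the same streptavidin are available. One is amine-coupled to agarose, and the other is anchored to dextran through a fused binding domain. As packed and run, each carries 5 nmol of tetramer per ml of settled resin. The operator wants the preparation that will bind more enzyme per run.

1. Compare the molar densities, because oriented anchoring loses its advantage when the beads hold much less ligand. Here both carry 5 nmol/ml, so that concern does not apply.
2. Choose the oriented fusion, as you normally would. At equal density, the number of targets bound per tetramer decides capacity, and anchoring avoids the site damage caused by random coupling. Expect roughly half as much again.
3. Overload one column and subtract unbound enzyme from the input, since the gain varies with the target. Then load 80% of that capacity to leave a margin.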